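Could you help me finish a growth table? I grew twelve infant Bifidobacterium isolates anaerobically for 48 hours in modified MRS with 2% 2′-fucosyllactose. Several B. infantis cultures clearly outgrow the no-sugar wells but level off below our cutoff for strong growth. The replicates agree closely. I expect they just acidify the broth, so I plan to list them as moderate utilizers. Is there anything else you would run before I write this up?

I would give those isolates less sugar. Biomass on 2′-fucosyllactose can peak well below 2%, and a culture at 2% may fall nearly halfway short of that peak. The evidence is limited and the mechanism unresolved, so check each isolate in your medium.

Set up 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% with identical inocula and base strength. Include a known utilizer, lactose wells and no-sugar wells. Use three biological replicates and extend recording to 72 hours to catch any second growth phase.

Graph final OD, minus the blank, against concentration. Look particularly around 0.6–0.8%, although your optimum may lie elsewhere. Repeat the best concentration independently, then compute 1 − (OD at 2% / peak OD). Your table should show that shortfall, both ODs with their concentrations, and whether "moderate" still holds.

Leave out the acid explanation for now. A simple acid ceiling would make yield flatten as sugar increases, so it would not explain a drop. If you see one, measure initial and final pH and leftover sugar, run matching lactose concentrations, and try another supplier's substrate.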